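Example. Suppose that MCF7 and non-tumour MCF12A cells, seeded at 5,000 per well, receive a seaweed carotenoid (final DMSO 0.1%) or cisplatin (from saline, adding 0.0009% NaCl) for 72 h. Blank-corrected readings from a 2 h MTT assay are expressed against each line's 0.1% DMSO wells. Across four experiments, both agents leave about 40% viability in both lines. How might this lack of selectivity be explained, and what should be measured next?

The MTT assay was developed on cultured mammalian cells and assumes that formazan production per cell stays roughly constant and that the test agent contributes no signal. A coloured antioxidant could violate the second assumption. However, carotenoids absorb mainly around 450 nm, well below the usual 570 nm reading, and interference would have to be large and unequal between lines to conceal real selectivity. Cell-free wells containing carotenoid and MTT would check this.

The shared control assumes that the solvents are inert. The added 0.0009% NaCl is about 0.15 mM, against more than 100 mM already in the medium. DMSO at 0.1% typically shifts viability by roughly a few percent at most. Even a 5% depression of the control would only move cisplatin from a true 38% to an apparent 40%, so neither solvent explains the result.

Reading the comparison as tumour versus normal tissue also assumes that MCF12A behaves like largely quiescent breast epithelium. It is actually an immortalised line driven to divide by growth supplements, and so shares the vulnerability of cycling cells to DNA damage and cell cycle arrest. Its sensitivity to cisplatin is therefore unsurprising.

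The likeliest explanation is that both agents really do inhibit both proliferating lines at these concentrations, although not necessarily by the same mechanism. A 40% signal could reflect arrest, death or both. The next measurements should be full concentration-response curves with direct cell counts at dosing and at 72 h, giving growth-rate-corrected potencies and a selectivity index. EdU incorporation and annexin V with a viability dye would then separate arrest from killing.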